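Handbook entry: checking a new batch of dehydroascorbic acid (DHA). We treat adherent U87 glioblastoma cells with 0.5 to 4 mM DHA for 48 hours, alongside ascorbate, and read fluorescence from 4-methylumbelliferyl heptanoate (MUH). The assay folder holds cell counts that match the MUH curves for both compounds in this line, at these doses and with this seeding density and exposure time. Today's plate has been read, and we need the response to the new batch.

MUH can miss a fall in cell number after DHA treatment, so it needs a second readout wherever it has never been checked against counts. Here it already matches counts for DHA itself under the same conditions, and MUH alone is reasonable.

1. Subtract the cell-free blank from every well, because background contributes fluorescence.
2. Divide each treated value by the corrected untreated mean and multiply by 100, which gives percent of control.
3. Plot and report both curves as usual, citing the existing counts so that readers can see what supports them.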